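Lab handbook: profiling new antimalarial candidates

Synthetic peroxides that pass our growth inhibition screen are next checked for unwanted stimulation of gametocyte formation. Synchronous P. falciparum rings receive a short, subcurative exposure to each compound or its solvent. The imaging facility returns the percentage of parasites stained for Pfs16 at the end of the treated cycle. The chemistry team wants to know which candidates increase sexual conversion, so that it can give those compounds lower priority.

1. Never downgrade a candidate on Pfs16 alone. Dihydroartemisinin can raise same-cycle staining in treated rings without detectably adding gametocytes. Support for this is sparse, and whether other compounds do likewise is unknown, so check each one.
2. Select a concentration that spares most parasites in unblocked wells, because extensive death distorts rates.
3. Dose on day 0 and add N-acetylglucosamine after washing, so that asexual multiplication cannot confuse the counts.
4. Determine every well's parasitaemia on day 1, ahead of rupture, because compounds may affect it unequally.
5. Read Giemsa smears on day 4, admitting only obvious D-shaped or elongated gametocytes. These shapes supply the essential evidence of development.
6. Report gametocytaemia and percentage conversion, which is 100 × day-4 gametocytaemia / day-1 paritaemia. Having both reveals increases caused by a falling denominator.
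7. Resample compound and solvent wells later, since treatment may delay gametocytes. An early gexp02 readout helps detect converts that subsequently die.
8. Compare compound-to-solvent ratios across readouts from the same cultures. Flag induction when morphology or an independent reporter confirms it. Otherwise, record any Pfs16 rise as marker positivity only.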